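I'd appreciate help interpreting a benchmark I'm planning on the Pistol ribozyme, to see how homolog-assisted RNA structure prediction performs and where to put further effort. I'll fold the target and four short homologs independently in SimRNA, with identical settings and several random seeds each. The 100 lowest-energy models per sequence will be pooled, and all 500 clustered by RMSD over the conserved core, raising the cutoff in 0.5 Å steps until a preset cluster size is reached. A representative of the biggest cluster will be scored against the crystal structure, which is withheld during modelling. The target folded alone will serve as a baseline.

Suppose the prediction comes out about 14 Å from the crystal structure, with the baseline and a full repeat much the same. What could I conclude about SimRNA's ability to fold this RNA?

At 14 Å, a model of an RNA this small has essentially the wrong fold, and the repeat makes bad luck unlikely. But that model has passed through three stages: sampling, ranking by energy and selection by cluster size. Failure at any of them could give the same score.

Could the simulations have found the right fold and the clustering discarded it? That would only require near-native models to be outnumbered, which is quite plausible for a pseudoknotted RNA in a coarse-grained force field. If one homolog produced 30 good models while 150 others shared an easily reached misfold, the misfold would win. A repeat would reproduce that preference, and the baseline, if selected the same way, shares the weakness.

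You can separate these possibilities without new simulations. Once the blind prediction is fixed, calculate core RMSD to the crystal structure for all 500 models and the saved trajectories, and plot it against energy for each sequence. Near-native models, roughly 6 Å or better, among the 500 would point to cluster selection. Finding them only among higher-energy frames would point to scoring. Finding none would direct effort towards sampling, restraints or the force field.

You could conclude that this pipeline reproducibly fails on Pistol and gains nothing from the homologs. You could not conclude that SimRNA cannot reach the correct fold until you have examined the discarded models.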